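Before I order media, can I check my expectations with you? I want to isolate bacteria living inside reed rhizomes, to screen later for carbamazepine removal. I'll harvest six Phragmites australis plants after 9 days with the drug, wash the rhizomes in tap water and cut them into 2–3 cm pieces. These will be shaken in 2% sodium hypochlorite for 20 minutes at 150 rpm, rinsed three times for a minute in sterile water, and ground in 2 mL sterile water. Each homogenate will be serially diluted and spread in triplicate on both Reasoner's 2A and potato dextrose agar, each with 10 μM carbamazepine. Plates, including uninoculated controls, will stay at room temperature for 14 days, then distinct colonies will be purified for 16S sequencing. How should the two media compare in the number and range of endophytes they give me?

Both media receive the same homogenate, drug concentration and incubation, so differences between plants and in grinding largely cancel. Reasoner's 2A (R2A) is dilute and near neutral, allowing slow growers to emerge over 14 days. Potato dextrose agar (PDA) is rich in sugar and usually around pH 5.6, favouring fungi and acid-tolerant, fast-growing bacteria. Carbamazepine at 10 μM should exert little selection on either.

Surface survivors are one error that might not cancel, since spores sheltered at nodes could grow better on one medium, and uninoculated plates would not reveal them. To reverse the ranking, however, they would have to supply a large share of the colonies and strongly prefer PDA. Twenty minutes of shaking in 2% hypochlorite is a severe treatment, so occasional survivors are more plausible than a dominant population. Plating the final rinse and imprints of treated pieces on both media would support calling the isolates endophytes.

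The opposite risk is that bleach enters the cut ends and air channels of the hollow rhizome, killing true endophytes. This could reduce the yield and remove some sensitive types, but the loss is shared by both media. It would erase the comparison only if almost nothing survived, which is unlikely because hypochlorite is consumed as it penetrates tissue. Trimming the bleached ends aseptically and including undiluted homogenate would help preserve usable counts.

R2A should therefore give more bacterial colonies and a wider range of taxa, including small, late colonies, although the size of its advantage cannot be predicted closely. PDA should give a narrower, partly overlapping set, probably including Pseudomonas, Bacillus or enterobacteria, with more risk of fungal overgrowth. Order R2A as the main medium and PDA as a supplement, and keep picking colonies through day 14. Growth on either will show only tolerance of carbamazepine, leaving removal to the later screen.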